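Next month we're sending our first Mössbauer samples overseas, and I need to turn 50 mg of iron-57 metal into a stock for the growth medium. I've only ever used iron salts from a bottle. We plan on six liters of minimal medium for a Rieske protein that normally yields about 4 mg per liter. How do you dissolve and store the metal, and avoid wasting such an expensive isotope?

Dissolve it in acid and keep it as an acidic stock. Put the 50 mg in an acid-washed glass tube with 1 mL concentrated HCl and warm to 60 to 80 °C in a hood, loosely covered because hydrogen evolves. Powder usually takes hours, while foil can take a day or more. Once dissolved, cool it, cautiously add about 0.1 mL concentrated nitric acid, and rewarm to oxidize the iron, expecting brown fumes. Make up to 8.8 mL with water for 100 mM. It keeps for years in tightly closed polypropylene, provided you don't neutralize it.

To make it last:

- Use about 1 to 2 mg per liter (18 to 35 µM), so six liters takes only 6 to 12 mg.
- Omit ordinary iron from the trace metals, and grow the starter in minimal medium.
- Mix each portion with a tenfold molar excess of sodium citrate just before adding it, to limit precipitation, and check the medium's pH.
- Rehearse the dissolution and a one-liter growth with ordinary iron, especially if your usual yield comes from rich medium.

For a 20 kDa protein, 24 mg gives roughly three 400 µL samples at 1 mM. Ask the Mössbauer lab now about cups, concentration and redox states, and book a dry shipper.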